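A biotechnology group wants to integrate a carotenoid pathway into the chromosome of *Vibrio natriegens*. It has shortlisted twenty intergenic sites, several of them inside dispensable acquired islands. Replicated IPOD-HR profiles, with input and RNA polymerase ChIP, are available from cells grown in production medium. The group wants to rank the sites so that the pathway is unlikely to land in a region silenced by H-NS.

Rank sites lower if they fall within silent domains of either sign, including sustained negative ones. The rule follows from how the score arises.

IPOD counts DNA recovered at a phenol-chloroform interphase relative to input. Some protein-DNA complexes are depleted there, so a low score can mean heavily bound DNA. In the related *V. cholerae*, AT-rich H-NS regions often behave this way. Choosing the lowest scores as the most open sites could therefore select exactly the territory to be avoided.

To map that territory, call sustained domains of at least 1,024 bp above the smoothed track's 90th percentile. Negate the scores, recalculate the cutoff and repeat. Because the final score also has polymerase signal subtracted, active genes can mimic depletion. Count a negative domain only when it appears in IPOD versus input before subtraction, with low transcription, reproducibility and adequate unique coverage.

Favor sites outside both classes. The H-NS assignment is an inference from a relative, so check the sign of known silent islands and test the finalists with a reporter.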